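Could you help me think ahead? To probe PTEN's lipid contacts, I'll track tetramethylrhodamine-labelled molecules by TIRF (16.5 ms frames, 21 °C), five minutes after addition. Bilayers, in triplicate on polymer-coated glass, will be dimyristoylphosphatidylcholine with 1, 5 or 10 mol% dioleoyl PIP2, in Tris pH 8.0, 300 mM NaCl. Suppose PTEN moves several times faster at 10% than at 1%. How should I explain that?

My first thought is that more PIP2 contacts should add drag and slow PTEN, so a severalfold acceleration points to something else. I could imagine PTEN shifting to a shallower binding pose, but that interpretation requires the membranes to be equally fluid.

Here they probably aren't. Dimyristoylphosphatidylcholine melts at about 24 °C, so at 21 °C a bilayer with 1% PIP2 should be largely in a gel or ripple state. Dioleoyl chains pack poorly into that lattice, lowering and broadening the transition. At 10 mol%, they need only shift it by a few degrees to make much of the membrane fluid. Lipid diffusion differs by one or more orders of magnitude between gel and fluid states, so even partial melting could supply the whole effect. At 1%, PTEN might also be confined to small fluid pockets that connect as PIP2 rises.

I also wonder whether 300 mM NaCl weakens binding enough at 1% that molecules stuck to defects dominate the tracks. That would show up as a changing immobile fraction, but would not explain acceleration of the mobile population.

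I would attribute the result most probably to the dioleoyl lipid fluidising the bilayer, and draw no conclusion about PTEN's contacts from it. To check, I'd track a fluorescent lipid that PTEN doesn't bind at each composition, expecting it to speed up too. Then I'd repeat in dioleoylphosphatidylcholine, or at 30 °C or above, and compare PTEN's diffusion with the tracer's. I expect the acceleration to disappear, leaving flat or slower diffusion as PIP2 increases.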